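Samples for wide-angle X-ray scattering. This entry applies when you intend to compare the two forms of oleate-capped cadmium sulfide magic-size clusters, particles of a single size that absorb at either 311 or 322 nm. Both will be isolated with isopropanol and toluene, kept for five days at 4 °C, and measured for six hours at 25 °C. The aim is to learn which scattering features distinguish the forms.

Identify each sample again after handling. This purification sometimes turns these clusters partly into ordinary quantum dots, and temperature switches the two forms, even in powder. Results are not uniform across labs, so test every batch.

1. Heat the cadmium oleate and sulfur mixture at 180 °C for 20 minutes. Incubate for about 20 hours at 4 °C for the 311 nm form, or 60 °C for the 322 nm form. Record an absorption spectrum as your reference.

2. Add about 160 mg of mixture to 3 mL of isopropanol and 1 mL of toluene. Centrifuge and dry quickly under vacuum. Redisperse a little and scan immediately, because the forms also interconvert in solution.

3. Compare the spectra. Keep oleate if the peak is unmoved, about 10 nm wide and without new longer-wavelength absorption. Movement between 311 and 322 nm indicates switching, which alcohol can also trigger. Absorption beyond both suggests dots, which would add their own scattering.

4. If dots appear, try faster drying or an aprotic precipitating solvent, neither of which is a proven cure, and rescan. Alternatively, adapt the synthesis to use phenylacetic acid instead of oleic acid. That gives powders of both forms without notable dots. Check these too, and report the coating, since an identical core has not been established.

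5. Hold some of each powder for five days at 4 °C and six hours at 25 °C, scanning freshly redispersed portions after each stage. This matters because refrigeration may not preserve the 322 nm form. Proceed if the ratio of 311 to 322 nm absorbance holds and no dots appear. If it changes here or during purification, try shorter times or another temperature, exclude moisture and alcohol, and retest.

6. Scan the powders recovered from the instrument, since they produced the data. Compare the scattering patterns only if both spectra still match their references.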